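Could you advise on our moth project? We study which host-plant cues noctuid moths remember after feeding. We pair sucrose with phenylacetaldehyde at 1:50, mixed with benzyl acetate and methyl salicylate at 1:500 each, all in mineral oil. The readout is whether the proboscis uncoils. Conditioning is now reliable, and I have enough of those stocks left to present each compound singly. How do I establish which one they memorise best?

Make weaker stocks first, because your key comparison is all three compounds at about 1:5000, tenfold below your minor ingredients. Uncoiling is all or nothing, and a faint memory can trigger it when the odour is strong. Your existing stocks could therefore produce a false tie.

That dilution is a starting guess, borrowed from limited honeybee evidence with hexane as the solvent, so pilot it in your oil. Go lower if every compound still rivals the mixture, and try an intermediate level if responses vanish. Check that other moths can learn and distinguish each compound at the level you settle on.

Then condition at least 30 moths and offer unrewarded compounds at 1:5000, 1:500 and 1:50, in that order, shuffling compounds within levels. Insert briefly rewarded mixture trials to limit extinction. Analyse moths that keep answering the mixture, and say how many you dropped.

Follow Cochran's Q with McNemar comparisons against the mixture at 0.05/9, and show the proportions. Finally, rotate the major ingredient and include an equal mixture to separate abundance from identity.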